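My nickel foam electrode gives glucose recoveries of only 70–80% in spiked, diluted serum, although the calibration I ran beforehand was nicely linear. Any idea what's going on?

Most likely the serum is suppressing your sensitivity, so a calibration in clean electrolyte overestimates the slope. I'd consider these causes in order:

1. Proteins are fouling the foam. Remove them with a 3–10 kDa centrifugal filter, rinsed first to remove glycerol, or dilute further, to 1:50 or 1:100.
2. The sample is lowering the hydroxide concentration, mainly at modest dilutions. Make sure samples and standards have the same final NaOH concentration, usually 0.1 M. Add serum just before measuring, because glucose degrades in alkali.
3. Native glucose plus the spike exceeds your linear range. Serum already contains about 5 mM before dilution, so check the total.
4. The electrode has drifted since calibration. Cycle it in fresh NaOH until stable, then recalibrate.

The quickest test is to run a clean standard, the spiked serum, and the standard again. A lower second standard indicates fouling or drift. If it is unchanged, try a further twofold dilution, which should improve recovery if the matrix or range is responsible. Rinse thoroughly, as foam holds a lot of liquid.

For the next batch, use standard addition with three or four spikes within the linear range. This corrects the slope but not extra current from ascorbate or urate, so check a few samples against an enzymatic assay.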